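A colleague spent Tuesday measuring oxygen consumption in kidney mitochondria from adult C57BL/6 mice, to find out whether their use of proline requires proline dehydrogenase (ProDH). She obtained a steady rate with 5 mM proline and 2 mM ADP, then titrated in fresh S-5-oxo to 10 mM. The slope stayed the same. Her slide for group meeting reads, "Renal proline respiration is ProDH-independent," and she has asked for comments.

Repeat the titration with tetrahydro-2-furoic acid (THFA) before showing that slide. An unchanged slope is expected from mouse kidney even when ProDH is doing the work. S-5-oxo at 10 mM inhibits proline respiration in liver mitochondria but essentially spares kidney, whereas THFA inhibits both.

Keep the same ADP and exactly 5 mM proline, since proline competes with the inhibitor. Leave out glutamate, malate and succinate, and record rates at 2, 5 and 10 mM THFA. Run liver mitochondria with the S-5-oxo stock to show that it is active. Then compare the two compounds at equal doses in a direct ProDH assay on alamethicin-permeabilized mitochondria.

If THFA lowers kidney respiration progressively and inhibits the enzyme, the slide should say that the respiration depends on ProDH, despite its resistance to S-5-oxo.

Avoid offering a mechanism for the tissue difference, because none is established and the evidence comes from a single laboratory. Less proline or longer exposure might uncover some S-5-oxo effect, which she could test in separate runs.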